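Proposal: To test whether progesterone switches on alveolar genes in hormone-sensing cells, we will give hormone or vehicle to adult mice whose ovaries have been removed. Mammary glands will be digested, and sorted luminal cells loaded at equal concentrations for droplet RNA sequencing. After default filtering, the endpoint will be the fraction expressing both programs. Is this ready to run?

Review: Estrous stage would be the customary objection, but removing the ovaries disposes of it.

The weaker point is that the endpoint equates one detected object with one biological unit, although the units are packed together. Unresolved groups then read as fewer, richer individuals. Spot counts of the protein parkin suffer similarly, since a large accumulation on mitochondria scores as one spot however much it holds. Here, a hormone-sensing cell with an alveolar neighbor attached would score as a responder. If progesterone alters digestibility or alveolar abundance, you could report gene induction where none occurred.

Please amend the analysis first. Cells that remain attached probably drive the doublet estimates of up to about 30% in sorted epithelia, so neither equal loading nor default rates protect you. Cluster each sample separately and retain proliferating cells, which progesterone should increase. Compare each mixed cluster with the average of its two parents' profiles. Exclude it as putative doublets if a correlation of at least 0.99 accompanies higher UMI and gene counts, no distinctive markers and concentrated DoubletFinder calls. Confirm remaining co-expression in situ.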